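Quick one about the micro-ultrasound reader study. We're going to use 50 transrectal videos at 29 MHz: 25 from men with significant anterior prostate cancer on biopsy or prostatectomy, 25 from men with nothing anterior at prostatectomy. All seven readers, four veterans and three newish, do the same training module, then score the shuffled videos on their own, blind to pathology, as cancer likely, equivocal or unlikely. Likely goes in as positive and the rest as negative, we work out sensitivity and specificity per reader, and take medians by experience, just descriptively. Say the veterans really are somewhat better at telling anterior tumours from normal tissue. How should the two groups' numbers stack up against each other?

Better discrimination means the veterans should catch more cancers for a given number of false alarms. How that advantage splits between sensitivity and specificity depends on how readily each person says "likely".

That made me think about counting equivocals as negative, which lowers sensitivity and raises specificity compared with counting them as positive. But the rule is fixed in advance, and everyone gets the same training and videos. If the newer readers hedge more, they gain some specificity and pay for it in missed cancers. That shifts where the gap appears, and it would take very different use of the categories to hide it, so I'd keep your rule.

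Each video is worth four percentage points, and your medians come from three or four people, so individual readers will probably overlap and a tie or small reversal on one measure wouldn't be surprising. Overall, expect the veterans to come out modestly ahead, with higher median sensitivity, specificity or both, and a better balance of the two taken together.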